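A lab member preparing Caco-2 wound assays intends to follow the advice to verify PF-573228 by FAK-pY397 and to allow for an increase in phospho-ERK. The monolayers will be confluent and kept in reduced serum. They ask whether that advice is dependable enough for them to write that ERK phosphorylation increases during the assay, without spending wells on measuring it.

No. Allowing for an increase includes checking whether you get one. It occurs with 10 µM drug in subconfluent Caco-2 cells in 10% serum, but may not carry over to your monolayers. Findings also differ between labs, and the same dose lowers phospho-ERK in H1688 cells.

1. Match the lysis wells to the wound assay in dose, density and serum, because your claim concerns those conditions.
2. Harvest at roughly one hour and at the endpoint, because one sample cannot describe both early and late responses.
3. Include vehicle at each harvest, since baseline signaling can drift.
4. Blot phosphorylated and total FAK and ERK, so that protein abundance isn't mistaken for phosphorylation.
5. Confirm that pY397 falls before interpreting ERK, since this is your evidence of FAK inhibition.
6. Follow any increase with a dose series and an unrelated inhibitor or knockdown before attributing it to FAK, because a second drug target is possible.

Set aside the extra wells, and report the direction that you measure.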